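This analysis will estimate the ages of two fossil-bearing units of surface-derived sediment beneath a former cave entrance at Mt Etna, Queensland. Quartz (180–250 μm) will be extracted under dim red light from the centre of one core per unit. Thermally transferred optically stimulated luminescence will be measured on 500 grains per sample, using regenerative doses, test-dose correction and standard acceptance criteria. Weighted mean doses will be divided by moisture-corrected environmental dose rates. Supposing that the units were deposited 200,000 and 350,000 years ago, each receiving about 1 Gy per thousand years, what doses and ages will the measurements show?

Quartz accumulates trapped charge after burial, and its thermally transferred signal keeps growing well beyond a few hundred grays, so both units are within range. This signal needs weeks or more of daylight to reset, which raises the possibility of an inherited dose. However, surface grains usually undergo prolonged, repeated exposure before entering a cave. An illustrative residual of 10 Gy would add only 3–5%, within a typical dating uncertainty of roughly 10%.

We therefore expect weighted mean doses near 200 and 350 Gy, giving ages of about 200,000 and 350,000 years. Each will be uncertain by a few tens of thousands of years, leaving the units clearly distinguishable.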